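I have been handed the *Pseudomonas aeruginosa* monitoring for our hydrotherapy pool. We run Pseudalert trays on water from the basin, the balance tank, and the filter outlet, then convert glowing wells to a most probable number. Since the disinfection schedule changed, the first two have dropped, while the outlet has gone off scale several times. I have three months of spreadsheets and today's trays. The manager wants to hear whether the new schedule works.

What do I actually know? The spreadsheets record fluorescence, which means something cleaved the substrate. If another organism capable of that has settled in the outlet, I would see the same stubborn readings as with surviving *P. aeruginosa*. Diluting would just count it more precisely, and our blanks and control strain say nothing about its identity.

So my first job is to stop today's trays from being thrown out. I need species-specific PCR on positive wells from each one, opened under BSL-2 containment. Checking only the basin won't do, since it could be entirely right while the outlet is mostly wrong. I'll pick large and small wells with random numbers so that I don't favor the brightest.

How many do I need? With n out of n confirmed, the one-sided 95% lower bound on the true share is 0.05^(1/n). Five gives only 55%. I'll take ten for 74%, or every positive if there are fewer.

A tray that passes gets its MPN reported alongside the number tested. One failure means I test its remaining positives and return to the table with confirmed large and small counts, or else record it as unquantifiable. Applying a percentage to the MPN is tempting, but the table is nonlinear and an off-scale tray has no upper estimate.

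I'll also streak the PCR-negative wells, retest the colonies, and send repeat offenders for 16S rRNA gene sequencing. Next round, I'll collect about a liter per point and concentrate the extra for selective plates and qPCR. Negative plates and patchy qPCR beside a full tray would point to interference, though qPCR positives without growth might be dead or nonculturable cells.

I have no error rate for this pool and can't borrow one. The old readings stay presumptive, and the manager's answer must come from confirmed samples. Finding false wells would not, by itself, clear the pool.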